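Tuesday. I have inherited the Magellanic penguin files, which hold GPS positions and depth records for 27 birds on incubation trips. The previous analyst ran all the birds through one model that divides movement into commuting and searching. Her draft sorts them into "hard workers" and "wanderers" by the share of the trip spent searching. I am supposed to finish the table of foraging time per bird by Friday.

Before I keep those labels, I need to know whether a wanderer just hunts over a wider area. A lone search state can settle on tight circling and push looser meanders into commuting. That would cost some birds almost nothing and others a large part of their search time, which could create her two groups.

I'll mark non-diving and poorly located intervals as known states, with cutoffs suited to penguins. Then I'll refit the pooled hidden Markov model alongside a version with focused search, broad search and transit. Both get gamma steps, wrapped Cauchy turns centred on zero and around 25 starts. Fitting bird by bird would lose comparability and still give each penguin one search scale.

The maps matter more than BIC, which likes extra states. Do winding stretches leave transit, so that it becomes fast and straight? Do the transitions show broad search leading into and out of focused search? If the new state is incoherent, I'll stay with two.

Otherwise Friday's table gets focused, broad and total search, and the groups stay only if the totals support them. The caption will say putative foraging, since nothing confirms captures.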